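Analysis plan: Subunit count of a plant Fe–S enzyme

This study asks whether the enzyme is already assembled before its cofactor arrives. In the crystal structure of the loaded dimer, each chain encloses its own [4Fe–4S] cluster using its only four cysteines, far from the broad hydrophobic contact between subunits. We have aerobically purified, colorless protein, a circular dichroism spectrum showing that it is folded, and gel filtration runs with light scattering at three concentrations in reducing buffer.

We will assign the oligomeric state directly from the existing runs. Chelation, ligand mutation and cluster add-back become necessary when cysteines from different chains form one site, where a colorless contaminating metal could create a dimer. Here every cluster site lies within one chain, so a metal occupying it would not join subunits. We will therefore divide each measured molar mass by the chain mass and check for concentration dependence. A ratio consistently near two will be reported as dimer formation without cluster over the tested range.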